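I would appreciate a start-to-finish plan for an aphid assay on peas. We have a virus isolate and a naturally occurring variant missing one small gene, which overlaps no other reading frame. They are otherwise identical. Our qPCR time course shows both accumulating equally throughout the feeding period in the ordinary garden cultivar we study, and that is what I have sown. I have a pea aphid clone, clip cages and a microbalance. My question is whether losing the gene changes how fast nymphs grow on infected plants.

A straightforward weighing experiment will answer this. Extra work becomes necessary when a deletion virus accumulates poorly and a mutant host is brought in to raise its titer. That host can shift aphids from being deterred to being poisoned, so similar growth can hide a gene's effect, and you would need feeding recordings and recovery tests to see which treatment mirrors normal infection. Your isolates accumulate equally in the ordinary cultivar, so that complication does not arise.

1. Randomly assign plants of the same age to mock, intact or variant inoculation. Mix their positions on the bench so that light and temperature do not follow treatment.
2. Put adults on healthy peas overnight to obtain nymphs of uniform age.
3. Once infection is established, weigh at least 24 day-old nymphs per treatment. Cage one per plant on leaves of comparable age, so that each is an independent replicate.
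4. Reweigh after five days, with treatment labels concealed. Record deaths and escapes separately, since uneven losses can bias the comparison.
5. Sample the caged leaves to confirm infection and titer in this batch.
6. Work out relative growth rate as (ln final weight − ln initial weight)/5.
7. Fit a linear model with treatment, adding batch if you repeat the experiment. Estimate the difference between the isolates and the difference of each from mock, all with confidence intervals.

If nymphs grow faster with the variant than with the intact virus, the gene contributes to reduced growth at comparable titer. If the difference is near zero with a narrow interval, losing it has little net effect on growth. A wide interval means you need more plants. State the conclusion for this cultivar, aphid clone and virus strain, and word it in terms of growth rate, which is the question you asked.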